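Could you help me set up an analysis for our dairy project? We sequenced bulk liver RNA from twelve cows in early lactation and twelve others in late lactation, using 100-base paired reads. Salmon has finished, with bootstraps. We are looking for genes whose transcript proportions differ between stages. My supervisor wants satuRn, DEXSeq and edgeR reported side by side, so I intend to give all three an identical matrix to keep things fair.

A fair comparison needs two matrices. Read the output with catchSalmon, then proceed as follows.

1. Send `catch$counts` unchanged to satuRn. Twelve cows per stage gives it a reasonable chance, whereas three to five would yield little.
2. Create `catch$counts / catch$annotation$Overdispersion` to remove the extra variance from reads matching multiple isoforms. Keep this away from satuRn, where it promotes false hits. It would do little for DRIMSeq.
3. Use that second matrix, rounded, in DEXSeq, and report only gene-level tests. Undivided input can inflate false discoveries, and its transcript tests stay liberal regardless.
4. Make edgeR (4.6 onward, with limma 3.64 onward) your primary analysis. Put the divided values and gene identifiers in a DGEList, then run filterByExpr, normLibSizes, glmQLFit, diffSplice on the stage coefficient, and topSplice.

The underlying simulations came from the diffSplice authors and omitted highly variable cohorts, which a herd may be. Independent results are mixed. Confirm that dividing raises edgeR's prior degrees of freedom and that its t-test P-values are uniform apart from an excess near zero.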